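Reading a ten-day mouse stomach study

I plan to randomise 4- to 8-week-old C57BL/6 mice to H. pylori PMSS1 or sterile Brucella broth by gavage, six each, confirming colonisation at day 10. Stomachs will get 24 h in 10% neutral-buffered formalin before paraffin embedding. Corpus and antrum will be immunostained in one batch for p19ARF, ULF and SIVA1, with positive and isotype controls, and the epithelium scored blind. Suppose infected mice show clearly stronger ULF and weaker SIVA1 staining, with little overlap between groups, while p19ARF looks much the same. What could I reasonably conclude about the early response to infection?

Staining intensity in paraffin sections is not a linear measure of protein, so it is fair to ask whether processing could produce your difference. It would have to vary systematically with infection and be large enough to nearly separate the groups. With matched fixation, one staining batch and blind scoring, that is unlikely. A general change in antigen retrieval or background would also tend to move both markers the same way, whereas yours move in opposite directions. Scoring the epithelium limits any contribution from infiltrating cells, and extensive gland remodelling is unlikely by day 10.

The p19ARF result needs a little more care. Its level is normally low in young mouse tissues, so if both groups sit near background, a further fall could be invisible even with a good positive control. If it is clearly detectable in both, you can reasonably say there was no large change. Either way, this does not weaken the other two observations.

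You could conclude that, by day 10, PMSS1 infection is accompanied by increased ULF and decreased SIVA1 in the gastric epithelium, as assessed by immunostaining, without a detectable change in p19ARF. Because the mice were randomised, attributing those changes to infection is reasonable, whether they arise directly or through early inflammation. Both proteins are ubiquitin ligases that can target ARF, so their opposing shifts could be offsetting each other, but that remains a hypothesis. The staining establishes the direction of the early response, while fold changes and effects on ARF turnover would need separate measurements.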